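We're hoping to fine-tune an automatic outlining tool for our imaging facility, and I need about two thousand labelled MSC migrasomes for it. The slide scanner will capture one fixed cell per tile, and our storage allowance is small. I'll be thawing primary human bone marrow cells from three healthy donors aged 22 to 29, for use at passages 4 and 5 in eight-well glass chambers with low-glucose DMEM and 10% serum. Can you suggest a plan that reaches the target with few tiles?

Coat the chambers with poly-L-lysine at 5 µg/cm². This will do most to fill your tiles, since at 24 hours your kind of MSC displays more migrasomes per cell on it than on the traditional fibronectin. It beats laminins, collagen IV and naked glass as well.

On the first slide, give some wells fibronectin at 5 µg/cm² instead. Fix everything about 24 hours after seeding. A better time may exist for poly-L-lysine, but don't count on accumulation, as numbers per cell on fibronectin decline over the following two days.

Scan with fluorescent wheat germ agglutinin, and label the bulges along retraction fibres, including their branches and tips. Validate your labels with TSPAN4, using the fibronectin wells as the positive control. Before the full scan, tally migrasomes on at least 50 cells per surface and repeat with a second donor's culture.

Facility users studying trails, chemoattraction or uptake should keep fibronectin, so check the tool on their images separately. If your tallies favour poly-L-lysine, collect the two thousand on it, and if they don't, use fibronectin.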